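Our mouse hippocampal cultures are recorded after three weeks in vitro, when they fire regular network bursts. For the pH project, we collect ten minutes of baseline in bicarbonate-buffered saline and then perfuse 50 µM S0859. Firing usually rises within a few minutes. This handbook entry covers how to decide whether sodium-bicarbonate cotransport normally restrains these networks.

1. Hold off attributing the rise to transport. This dose can eliminate GABA-A currents within minutes and leave glutamatergic excitation working, which should itself increase firing. The evidence is limited, so check our cultures directly.
2. Apply focal isoguvacine (30 µM) in tetrodotoxin before, during and after S0859, matching dose, duration and culture age. This tests receptors independently of network firing.
3. Record whole-cell at several voltages with defined chloride and strongly buffered pH, and fit I = g(V − E_GABA). The slope separates lost conductance from altered driving force.
4. Calculate 1 − g_drug/g_baseline for drug and vehicle, because responses also run down unaided.
5. Match any block with gabazine and record bursts. A similar rise means disinhibition could account for the result.
6. Delete or knock down the transporter and verify impaired pH recovery. We claim transporter involvement only if firing rises with GABA-A conductance intact.
7. Until then, report a drug effect with both mechanisms unresolved, because neither washout nor acidification separates them.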